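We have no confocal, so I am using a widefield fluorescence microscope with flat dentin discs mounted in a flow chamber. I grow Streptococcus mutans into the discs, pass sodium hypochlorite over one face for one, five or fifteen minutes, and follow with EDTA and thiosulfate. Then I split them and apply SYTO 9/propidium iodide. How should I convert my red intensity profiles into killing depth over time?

A depth read straight from those profiles could mistake advancing erosion for advancing disinfection. Whatever the microscope, hypochlorite-treated dentin can stain red without bacteria, brightest at the exposed face. EDTA compounds this, and thiosulfate cannot reverse it. Make your discs without hypochlorite, then perfuse uninoculated ones for each duration, including both rinses, and record their profiles with unchanged camera settings. Published evidence is slight, so let those profiles show your background. Measure depth only from recognizable bacteria inside tubules. If widefield blur prevents that, assess killing by culturing the dentin.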